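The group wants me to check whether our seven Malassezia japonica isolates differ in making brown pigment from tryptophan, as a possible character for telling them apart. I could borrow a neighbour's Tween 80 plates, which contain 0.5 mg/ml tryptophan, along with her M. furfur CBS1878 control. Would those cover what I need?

Those plates alone would leave any pale isolate unclassified. M. furfur CBS14141 seems weak on that agar at that dose, yet browns increasingly with tryptophan on peptone-free modified Dixon or minimal agar. Her control browns on all three, so it can't flag such a miss. I can't assume M. japonica shares this behaviour, but I can check.

I'll put equal inocula on Tween 80 and peptone-free modified Dixon agars, with and without 0.5 mg/ml tryptophan, for eight days at 30 °C. Tryptophan-dependent browning confined to Dixon means Tween 80 underestimates that isolate. My comparison will rest on the Dixon pairs.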